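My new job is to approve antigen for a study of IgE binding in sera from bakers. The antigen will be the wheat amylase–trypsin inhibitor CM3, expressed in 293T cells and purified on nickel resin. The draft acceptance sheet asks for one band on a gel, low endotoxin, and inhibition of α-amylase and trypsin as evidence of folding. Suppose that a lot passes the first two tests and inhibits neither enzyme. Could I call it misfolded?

The sheet uses function as a stand-in for structure, and takes the expected function from a different form of the protein. That only works if a sound specimen of our form would pass. A subunit produced away from its usual companions might be well folded and still inactive, because the activity could need those companions, or be upset by a tag or unfamiliar glycosylation.

Our CM3 will lack the other members of its wheat tetramer. Whether that matters is unsettled, and folding remains a possible explanation, but these tests cannot tell the possibilities apart. I would reject lot after lot without learning whether any was damaged.

Failing both enzymes is expected of CM3 from human cells, whose structure is unverified; 0.19, CM1 and CM3 from Pichia also fail both, though they do appear poorly folded. I will replace those assays with α-glucosidase inhibition, the best-supported activity for the 293T protein, although it has been reported only once. After removing imidazole, which can interfere, I will look for dose-dependent inhibition of the yeast enzyme, with acarbose inhibiting and a mock purification inactive. If CM3 does nothing, I will try another α-glucosidase source before blaming the lot. Since this assay establishes neither folding nor IgE binding, I will assess structure separately by circular dichroism.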